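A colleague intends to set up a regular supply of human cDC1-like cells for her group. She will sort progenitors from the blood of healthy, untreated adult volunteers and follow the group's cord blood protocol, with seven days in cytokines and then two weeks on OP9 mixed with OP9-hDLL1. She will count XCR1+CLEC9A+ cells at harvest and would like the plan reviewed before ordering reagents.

The cord blood protocol transfers poorly, because non-mobilized adult progenitors do not expand during that feeder-free week. Starting them on feeders with an adapted cocktail gives more live cells. Her most valuable change is to replace parental OP9 with human bone marrow mesenchymal stromal cells (MSCs), which gives roughly ten times the live yield and proportionally more cDC1-like cells.

She should irradiate MSCs at 16 Gy and OP9-hDLL1 at 30 Gy, then seed a 3:1 mixture at 3,000 cells per round-bottom well in IMDM, 10% fetal calf serum and 50 μM β-mercaptoethanol. Next day, each well receives 1,000 CD34+c-KIT+ cells with, in ng/mL, FLT3L 100, SCF 5, TPO 5, GM-CSF 5, IL-7 1 and M-CSF 0.5. Half the medium, cytokines included, needs replacing every six to seven days.

The benefit varies between labs, so she should run two or three donors this way, her original way, and directly on OP9/OP9-hDLL1 with matching cytokines. After 14 days on feeders, she should switch to MSCs if they clearly give more live and XCR1+CLEC9A+ cells per progenitor, or else keep the easiest adequate culture.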